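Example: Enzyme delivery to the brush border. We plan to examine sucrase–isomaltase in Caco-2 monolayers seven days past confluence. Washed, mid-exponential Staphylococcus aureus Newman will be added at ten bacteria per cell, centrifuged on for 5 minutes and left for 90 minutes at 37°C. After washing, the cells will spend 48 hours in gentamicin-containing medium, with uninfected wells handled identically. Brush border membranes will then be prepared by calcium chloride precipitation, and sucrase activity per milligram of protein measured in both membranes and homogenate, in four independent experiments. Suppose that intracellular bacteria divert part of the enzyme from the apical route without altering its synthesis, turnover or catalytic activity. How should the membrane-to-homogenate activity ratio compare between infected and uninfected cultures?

The ratio should be lower in infected cultures. Diverted enzyme remains active and is still counted in the homogenate, but less of it reaches the brush border fraction.

Could enzyme already at the surface hide the change? Caco-2 cells a week past confluence have sucrase in their microvilli before infection, and diverting new molecules would leave that pool untouched. Masking would be a serious problem if the cells were harvested within a few hours. Here they have 48 hours, during which these still-differentiating cells keep making the enzyme and replacing the old pool, so an appreciable share of the final activity will have been routed after infection. Older enzyme, like enzyme in cells that escaped invasion, makes the difference smaller without reversing it.

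The expectation therefore holds. Sucrase activity per milligram should be about the same in the two homogenates and lower in membranes from infected wells, giving a reduced membrane-to-homogenate ratio. The size of the fall will depend on how much of the monolayer's enzyme is diverted.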